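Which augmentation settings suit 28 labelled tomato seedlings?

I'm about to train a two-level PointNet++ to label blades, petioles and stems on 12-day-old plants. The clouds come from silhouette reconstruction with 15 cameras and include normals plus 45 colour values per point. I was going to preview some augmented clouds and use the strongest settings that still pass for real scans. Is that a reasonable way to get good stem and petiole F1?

Try Gaussian coordinate jitter at 8% of plant height, and search 4-11% alongside zero and light settings. Centre the clouds, normalise height to 0-1, and perturb each training coordinate independently.

Your preview would reject the useful levels, because they smear the organs together. On data like yours, they nevertheless improve stem and petiole F1 by roughly 0.15 against no augmentation. Believable jitter, at 1% or below, leaves the scores practically unchanged.

Run five seeds per level and keep whichever gives the best average stem F1 on validation plants held apart from your test set.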